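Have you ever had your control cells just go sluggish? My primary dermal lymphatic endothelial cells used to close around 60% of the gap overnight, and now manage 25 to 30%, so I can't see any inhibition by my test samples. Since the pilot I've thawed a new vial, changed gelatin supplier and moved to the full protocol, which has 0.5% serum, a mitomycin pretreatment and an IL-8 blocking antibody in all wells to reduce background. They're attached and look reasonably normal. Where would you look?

I'd look at the full protocol first, especially the IL-8 antibody. Lymphatic endothelial cells make IL-8 and use it to migrate, so that background may be the movement you need. Low serum and mitomycin could each cost you more, since the pilot probably included proliferation.

Run one plate with pilot conditions, the full protocol, and the full protocol with each change undone singly, substituting isotype IgG for the antibody. If that swap restores closure, drop the antibody. If serum does, use 1 to 2%. If mitomycin is responsible, reduce it or omit it and read at 8 to 12 hours.

If pilot conditions are slow too, compare the old gelatin or fibronectin, then an earlier passage vial. Should you need a wider window, add 50 to 100 ng/mL VEGF-C throughout.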